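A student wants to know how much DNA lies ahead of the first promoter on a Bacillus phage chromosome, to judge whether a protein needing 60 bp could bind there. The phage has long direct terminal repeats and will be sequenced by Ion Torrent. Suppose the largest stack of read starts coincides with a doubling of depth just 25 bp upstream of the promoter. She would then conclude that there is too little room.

**Question 1. Would her conclusion follow?**

No. It treats the stack as the physical end. In Ion Torrent libraries of such phages, even a dominant peak at the coverage step can lie about 75 bp inside the terminus, making the repeat look too short. Her 25 bp could really be about 100 bp, enough for the protein.

**Question 2. Would the same peak in related isolates settle it?**

It would not, because displaced peaks also recur. Nor can she just add 75 bp, since some ends are predicted accurately. The reads give her a likely minimum distance.

**Question 3. How should she obtain the distance?**

She should Sanger-sequence virion DNA off both ends, with outward-facing primers inside the repeat, 150–250 bp from each candidate. At the terminus the signal roughly halves and Taq adds an untemplated A, and she calls the base before it. If neither sign appears, she walks further with another primer. She should then count from the confirmed end to the promoter and compare that number with 60 bp.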